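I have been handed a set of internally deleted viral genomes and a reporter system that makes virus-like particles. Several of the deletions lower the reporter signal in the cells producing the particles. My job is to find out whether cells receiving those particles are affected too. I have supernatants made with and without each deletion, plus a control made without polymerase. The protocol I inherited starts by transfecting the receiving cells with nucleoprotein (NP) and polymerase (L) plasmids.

What would that first step do to my question? It would raise the counts. But these genomes probably inhibit by competing for scarce NP and L, and I would be ending the scarcity. Even a supernatant containing less packaged minigenome could then look normal.

So my main readout has to come from untransfected cells. I will split each supernatant between those and a set given NP and L, then divide the signal with the deletion by the signal without it, within each set. A ratio below one in untransfected cells and near one with helpers would indicate masking.

First I need to know that the untransfected control clearly exceeds the no-polymerase background and falls on dilution. If it is too dim even with nanoluciferase, I will scale helper doses to well area, titrate them, and repeat the dilution check.

I should also measure both RNAs in the particles, although separating reduced delivery from continued competition will take matched minigenome input. Evidence for masking is narrow, so my paired plates must show whether it applies here.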